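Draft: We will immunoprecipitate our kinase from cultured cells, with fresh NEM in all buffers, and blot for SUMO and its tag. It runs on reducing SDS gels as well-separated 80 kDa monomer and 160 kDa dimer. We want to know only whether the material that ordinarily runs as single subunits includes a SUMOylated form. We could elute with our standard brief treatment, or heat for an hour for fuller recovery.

Comments: Most readers will worry about SUMO proteases, but the NEM takes care of them. Less obviously, some protein stays assembled, and an antibody misses whatever an assembly encloses. A host protein coat makes nuclear HIV capsids stain faintly for that reason.

Your dimer may well conceal SUMO, and studying it would call for prolonged incubation in 2× SDS loading buffer. But it cannot cover molecules that migrate elsewhere in the lane, and those are your whole question. Long heating would only mix its subunits into them.

1. Elute with the standard brief treatment.
2. Run the gel with your usual controls.
3. Look for coincident SUMO and tag signals near 95–100 kDa, and report the result for the monomeric material.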